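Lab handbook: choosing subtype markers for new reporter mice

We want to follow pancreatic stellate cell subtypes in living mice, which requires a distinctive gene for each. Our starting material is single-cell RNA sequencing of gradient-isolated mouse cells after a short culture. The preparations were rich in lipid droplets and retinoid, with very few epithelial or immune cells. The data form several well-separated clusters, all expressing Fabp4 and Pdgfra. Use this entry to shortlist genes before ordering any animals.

First establish which clusters are stellate. Mesothelium from the organ's surface can make up around a third of these preparations despite good routine checks, and its markers would give you a reporter for the wrong lineage.

1. Plot Msln, Upk1b, Dpt and Ly6a across the clusters. Label those positive for Msln and Upk1b but negative for Dpt as mesothelial. Fabp4, Pdgfra and Pdpn cannot settle identity because both populations express them. Krt19 need not indicate ducts, since mesothelium has it too.

2. Remove the mesothelial clusters, then recluster the fibroblasts and rank candidate genes. This step matters most, because otherwise the difference between two cell types can pass for your strongest subtype signature.

3. Examine validation cultures at the age when you will use them, since proportions can drift. Co-stain for SCA1 (fibroblasts) and GPM6A (mesothelium), and divide each count by total nucleated cells. The one-third figure has limited support, and fresh isolates may differ.

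4. Run qPCR for the four genes in step 1, which provides a check independent of the antibodies.

5. Where mesothelium is appreciable, collect retinoid-positive, F4/80-negative, SCA1-positive cells. Retinoid gating alone appears to admit many mesothelial cells. Also exclude CD31 and CD45, because endothelium and some leukocytes carry SCA1. CD105 may provide supporting evidence. Do not select on LY6C or DPP4, which would discard some of the subsets you want.

6. Repeat the stain and qPCR to verify the sort. Look for a steep drop in Msln and Upk1b, with Dpt retained. Start with targets of at least 90% SCA1-positive fibroblasts and under 5% GPM6A-positive cells, although neither cutoff is validated.

7. Compare Acta2 between sorted and unsorted cultures, because sorting may activate cells and alter your candidates.

Keep this gate for mouse work, as SCA1 has no direct human ortholog.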